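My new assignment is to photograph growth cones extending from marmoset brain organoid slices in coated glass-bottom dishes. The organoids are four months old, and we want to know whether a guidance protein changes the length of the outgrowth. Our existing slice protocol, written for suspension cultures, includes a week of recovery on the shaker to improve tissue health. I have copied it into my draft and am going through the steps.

A week of recovery suits tissue that will stay suspended, but mine must grip glass, and several days adrift can prevent that. I am shortening recovery to 1–3 hours, with sectioning in the morning and plating after lunch.

Until then, the organoids stay uncut, even if their interiors suffer. I expect the necrotic part to slip out, and a doughnut of healthy tissue can still adhere and sprout.

The evidence is slim, and marmoset tissue may differ. Before allowing a longer rest, I would compare both timings on sibling organoids.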